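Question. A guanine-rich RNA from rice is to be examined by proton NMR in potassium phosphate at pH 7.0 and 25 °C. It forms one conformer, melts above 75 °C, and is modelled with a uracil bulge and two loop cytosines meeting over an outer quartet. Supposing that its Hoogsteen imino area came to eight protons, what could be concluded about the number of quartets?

Model answer. Partial melting is an unlikely concern fifty degrees below the transition. However, the count assumes that every proton is visible, and some lie beside groups that can gain and lose a charge. When a nucleus's surroundings alternate over microseconds to milliseconds, its signal can spread into the baseline.

Here the cytosines could pair, which would raise their pKa, and hide the quartet beneath them. Eight protons therefore suggest at least two quartets, and a third could be missed.

In one DNA fold, two C•C pairs stacked on one quartet erase all four of its iminos near neutrality, probably through protonation exchange, so that four quartets look like three. For this RNA that is only a suspicion. Cooling may not stop the motion, so test it by titrating the folded sample from pH 4.5 to 8.3, including 5.0 and 5.8, without reannealing. Check that the aromatic fingerprint persists, and integrate where the imino intensity is fullest. A rise to twelve protons in the same fold would point to three quartets.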